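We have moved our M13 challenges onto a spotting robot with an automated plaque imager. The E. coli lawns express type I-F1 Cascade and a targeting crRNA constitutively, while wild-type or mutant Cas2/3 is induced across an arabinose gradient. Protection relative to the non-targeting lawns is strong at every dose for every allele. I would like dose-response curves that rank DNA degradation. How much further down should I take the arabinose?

Lower doses are unlikely to help, because this Cascade can block M13 with no Cas2/3 at all. Your flat curves could come from dead enzymes.

Use the robot to spot dilutions of transformations instead. Give each strain a multicopy protospacer-plus-PAM plasmid and, separately, a non-target plasmid, maintaining induction and selection for every plasmid. Score interference as non-target over target colonies per microgram in three or more independent runs. Include targeting Cascade without the Cas2/3 gene, since it interferes partially here too. Only interference clearly above that baseline belongs to Cas2/3.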